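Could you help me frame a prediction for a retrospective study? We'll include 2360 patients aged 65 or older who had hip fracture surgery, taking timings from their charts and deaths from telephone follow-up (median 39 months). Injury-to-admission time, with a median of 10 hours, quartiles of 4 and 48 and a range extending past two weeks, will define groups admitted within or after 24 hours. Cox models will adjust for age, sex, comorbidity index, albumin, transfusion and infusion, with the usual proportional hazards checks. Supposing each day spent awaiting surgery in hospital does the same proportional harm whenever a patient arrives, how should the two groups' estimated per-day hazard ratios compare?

The obvious prediction is that the two per-day hazard ratios will be about the same. Late arrivals may have higher mortality overall, but a Cox model fitted within each group absorbs that into the baseline hazard, leaving the proportional effect of another day's wait unchanged.

What might disturb this is the long tail of patients arriving a week or more after injury, who could be unusually neglected or unusually hardy. However, they are extreme in time before admission, while your slope is fitted to time waiting in hospital. Arriving on day fourteen gives a patient no special leverage on that slope, and under your supposition each hospital day harms them by the same proportion. To create a difference, they would need both systematically different hospital waits and a mortality difference that your covariates miss.

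As a rough illustration, suppose they make up a fifth of the late group, wait a full day longer and carry a 50% higher hazard even after adjustment. If waits have a standard deviation of about 2.5 days, that would shift the group's per-day hazard ratio by only about 1%. Your quartiles suggest a late group of roughly 800 patients. If about a third of all patients die, the 95% uncertainty on the ratio between the groups' hazard ratios would be roughly 6% either way. Even that fairly unfavourable case would be small beside sampling error.

The straightforward prediction therefore holds. Test it with a waiting-time by admission-group interaction, since the smaller late group will have a wider interval and could miss significance despite an identical effect. If the true hazard ratio were 1.05 per day, for example, both estimates should fall around 1.05, with an interaction hazard ratio close to 1.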